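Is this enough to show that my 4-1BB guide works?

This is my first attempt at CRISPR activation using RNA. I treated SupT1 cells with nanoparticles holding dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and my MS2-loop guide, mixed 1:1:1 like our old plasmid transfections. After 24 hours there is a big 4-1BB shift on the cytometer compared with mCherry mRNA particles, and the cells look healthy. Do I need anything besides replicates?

Mixing equal masses and comparing with reporter particles is common, but it overlooks activation by spare MS2-p65-HSF1 (MPH), which needs no targeting guide. Replicates could simply reproduce that background.

Try dCas9-VP64 : MPH : guide at 0.8 : 0.00625 : 1, about 80, 0.6 and 100 ng per 100,000 cells. Your optimum may differ, so package them separately and sweep just MPH between 0.1 and 100 ng, including a well without it. Repeat every condition with a scrambled MS2-loop guide. Use the lowest dose where your guide's lead is nearly greatest and scrambled still looks untreated. That lead is your evidence.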